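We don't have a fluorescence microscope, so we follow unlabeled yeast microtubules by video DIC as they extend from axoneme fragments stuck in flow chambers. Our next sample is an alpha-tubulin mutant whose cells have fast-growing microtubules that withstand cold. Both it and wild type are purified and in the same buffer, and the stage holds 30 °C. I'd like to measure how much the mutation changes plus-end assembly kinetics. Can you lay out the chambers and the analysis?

Axonemes act as seeds, so they share the limits of any seeded assay. Too little tubulin gives no extension, while too much assembles or aggregates in solution. Your mutant's phenotype suggests that it may hit the upper limit early, so loading both proteins identically could hide its growth.

1. Establish where wild type grows. Try 0.5, 0.7 and 0.9 µM, expecting little below 0.5 µM, and adjust for your axonemes and buffer.

2. Give priority to a dilution series of pure mutant, such as 0.9, 0.6, 0.4, 0.3, 0.2 and 0.1 µM. The lowest loadings matter even though wild type would not grow there. If you get measurable extensions, record plus-end rates at several concentrations in that range and go to step 5.

3. If none works, blend the proteins 1:1. Use 0.25, 0.35 and 0.45 µM of each, paired with pure wild type at 0.5, 0.7 and 0.9 µM. Shift these amounts if your wild-type range differs.

4. Load wild type alone at its highest blend concentration, here 0.45 µM. If it gives no growth while the blends grow, the mutant contributes. If it does grow, lower the totals.

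5. Devote the remaining chambers to independent repeats. These matter especially for blending, which has narrow support. If the blend also fails, a smaller mutant fraction is reasonable but untested. Bare axonemes prove neither inactivity nor excessive assembly, so consider pelleting a warmed reaction to look for polymer or aggregates.

6. Fit each series to v = kC − b, with v the growth rate and C the total tubulin concentration. Compare rates and slopes at matched totals where you can. If the ranges do not overlap, compare the slopes, which reflect apparent on-rates. The apparent critical concentration, b/k, is a long extrapolation and should not guide loading.

Report any blend measurements as belonging to the blend, since the effect need not be proportional to the mutant fraction.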